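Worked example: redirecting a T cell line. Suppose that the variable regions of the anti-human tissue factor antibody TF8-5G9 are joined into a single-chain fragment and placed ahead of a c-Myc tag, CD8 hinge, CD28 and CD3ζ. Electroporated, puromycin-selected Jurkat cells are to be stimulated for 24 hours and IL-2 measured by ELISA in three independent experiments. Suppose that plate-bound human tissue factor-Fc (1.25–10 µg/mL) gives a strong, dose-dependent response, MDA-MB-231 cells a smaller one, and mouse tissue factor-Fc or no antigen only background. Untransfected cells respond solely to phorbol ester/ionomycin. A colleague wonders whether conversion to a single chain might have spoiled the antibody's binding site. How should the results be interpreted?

The telling detail is that human tissue factor-Fc triggers IL-2 release while mouse tissue factor-Fc does not. Both proteins carry an Fc portion and are presented on plastic, so the cells are distinguishing the tissue factor portions, with the preference expected of an antibody against the human protein. Untransfected cells ignore the antigen yet respond to phorbol ester and ionomycin, showing that they can make IL-2 but need the introduced receptor to recognise this target.

The colleague's question is reasonable when designing a construct, because linking variable regions can disturb their pairing or folding. Here, however, a spoiled binding site would predict little or no response to human tissue factor. The response is instead strong, dose-dependent and species-selective across three experiments. Nor could a misfolded receptor signalling spontaneously explain it, since cells without antigen remain at background. The fragment might have somewhat lower affinity than the parent antibody, which a multivalent assay would not reveal, but it clearly binds well enough to activate the cells. The concern does not change the interpretation.

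The smaller response to MDA-MB-231 cells is also unsurprising. These cells express abundant tissue factor, but a coated well offers a dense, immobile array of antigen that clusters receptors very efficiently. A cell presents mobile antigen among other surface molecules, and only where it contacts a Jurkat cell. The difference in magnitude is therefore no evidence of a defective binding site.

The results show that the construct is a functional chimeric antigen receptor. It reaches the surface, recognises human tissue factor without a detectable response to the mouse protein, and couples that recognition to IL-2 production. It also responds to a tumour line bearing the antigen. The Jurkat cells have been successfully redirected, and the construct is ready for killing assays in primary T cells.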